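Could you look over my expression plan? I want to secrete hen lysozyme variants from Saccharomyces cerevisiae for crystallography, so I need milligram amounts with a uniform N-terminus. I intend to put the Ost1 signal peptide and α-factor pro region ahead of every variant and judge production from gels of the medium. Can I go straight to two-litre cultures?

Stacking both elements is a common choice, but it can cost yield: this yeast secretes less superfolder GFP that way than with Ost1 alone. Ost1 already gets GFP into the endoplasmic reticulum, in my view by acting before folding.

Experience varies across labs and proteins, so first compare Ost1 alone, your hybrid and the complete α-factor leader in copy-matched clones. Immunoblot cells and medium, and check N-termini by mass spectrometry. If yields stay low and imaging shows vacuolar lysozyme, try deleting Vps10 domain 1. Scale up whichever gives the most correctly processed lysozyme.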